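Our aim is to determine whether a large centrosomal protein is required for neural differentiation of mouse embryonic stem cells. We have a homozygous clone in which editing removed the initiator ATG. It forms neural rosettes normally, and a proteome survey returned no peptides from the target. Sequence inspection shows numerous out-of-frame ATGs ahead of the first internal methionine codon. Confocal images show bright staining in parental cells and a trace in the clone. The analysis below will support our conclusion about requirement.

Any claim of dispensability will depend on first identifying the trace signal. Losing the initiator can leave around a tenth of normal expression despite intervening ATGs and an empty peptide list. That approximate ceiling is known from just one protein, and downstream initiation is only the likely explanation.

1. We will assay the clone's transcript by qRT-PCR and predict which domains and epitopes an internal start would preserve.
2. We will test whether different antibodies place the trace at centrosomes.
3. We will derive a separate whole-gene deletion, accepting it only if its locus is correct and its RNA is absent.
4. As the deciding experiment, we will stain all three genotypes in parallel, adding overexposed views of the normally brightest cells.
5. Using replicate unsaturated means, we will estimate remaining protein as (clone − deletion)/(parental − deletion).

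A reproducible excess over the deletion will be read as residual protein, and no difference will be read as background. Requirement will be judged from rosette formation in the deletion line. If that line cannot be made, we will conclude only that differentiation tolerates strongly reduced expression.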